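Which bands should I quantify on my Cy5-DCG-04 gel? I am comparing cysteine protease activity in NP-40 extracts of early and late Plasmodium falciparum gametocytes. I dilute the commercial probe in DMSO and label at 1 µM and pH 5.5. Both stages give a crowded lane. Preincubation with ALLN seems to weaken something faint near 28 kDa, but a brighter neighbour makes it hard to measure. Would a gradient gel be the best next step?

Change the form of the probe first. It is normally supplied as an ethyl ester, which can label many unrelated proteins in extracts, and diluting it in DMSO leaves that ester intact. Your bright neighbour may be one of those proteins. A better gel would only spread the background out, whereas the free acid may reduce it.

Combine 1 µl of 1 mM probe in DMSO, 8 µl of water and 1 µl of 100 mM NaOH. Keep this dark at room temperature for an hour, no longer, and use it immediately. Add 0.5 µl per 50 µl of extract in 50 mM acetate, pH 5.5, with 2 mM DTT. Label for an hour in the dark, then heat in reducing sample buffer.

Nobody can promise you a particular gain, as the supporting evidence is only qualitative. Run treated and untreated probe side by side at equal protein loads, each with and without a 30-minute preincubation in 10 µM ALLN. Quantify only what ALLN removes. If your 28 kDa band is a real target, it should persist as its surroundings fade.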